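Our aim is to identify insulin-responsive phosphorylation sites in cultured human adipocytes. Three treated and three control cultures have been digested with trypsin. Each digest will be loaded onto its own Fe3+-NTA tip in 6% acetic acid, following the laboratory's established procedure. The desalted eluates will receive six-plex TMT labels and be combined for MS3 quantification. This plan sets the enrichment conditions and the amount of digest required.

Enrichment will follow the established procedure at the usual input. Loading in 0.5% acetic acid, near pH 3, is called for when phosphopeptides already bear TMT, because they can then pass through Fe3+-NTA under ordinary conditions. In this design the tags are attached to the eluates. The resin encounters only unlabeled peptides, so our existing buffer and enrichment recovery estimates apply. We will process equal amounts on all six tips in parallel, confirm labeling efficiency, and compare normalized reporter intensities between insulin and control cultures.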